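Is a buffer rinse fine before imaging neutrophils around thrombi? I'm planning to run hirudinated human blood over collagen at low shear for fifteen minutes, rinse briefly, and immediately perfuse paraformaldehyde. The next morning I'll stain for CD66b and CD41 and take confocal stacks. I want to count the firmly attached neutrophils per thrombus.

Counts like these come from cells that attach during perfusion and are then fixed in place, with the rinse clearing away unattached blood cells. Washing becomes a problem when you track live neutrophils around thrombi, where washing out the blood at 200 s⁻¹ or stopping flow slows their crawling and removes its upstream bias. Your cells will be fixed before you image them, and you aren't measuring speed or direction. Go ahead with your usual gentle rinse, keep its timing the same across channels, and then fix, stain and count.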